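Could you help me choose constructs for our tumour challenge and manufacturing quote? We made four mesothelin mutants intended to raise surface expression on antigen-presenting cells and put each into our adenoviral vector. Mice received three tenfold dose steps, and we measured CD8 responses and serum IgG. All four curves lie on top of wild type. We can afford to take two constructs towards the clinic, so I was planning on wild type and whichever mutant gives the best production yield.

A potent adenoviral vector can give matching mouse responses from antigens of unequal quality, even across a titration. One unproven explanation is that dilution leaves fewer transduced cells, each still making ample antigen. Choosing on yield could therefore discard your best mutant, so settle the ranking first.

Compare all five as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly for prime and boost, with about ten mice per group. Pilot wild type to confirm that responses exceed background but sit clearly below your adenoviral ones. Assay against wild-type mesothelin, and calculate mutant-to-wild-type ratios with confidence intervals for each platform.

Because your mutations target antigen-presenting cells, also transduce monocyte-derived dendritic cells from about six human donors, testing every vector in every donor. Read surface antigen and viability at 48 hours. Mouse cells may miss a human benefit.

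Advance wild type alongside a mutant that wins reproducibly, is no worse in adenovirus and still binds conformation-specific antibodies. Your challenge must then test whether it protects better in the final vector.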